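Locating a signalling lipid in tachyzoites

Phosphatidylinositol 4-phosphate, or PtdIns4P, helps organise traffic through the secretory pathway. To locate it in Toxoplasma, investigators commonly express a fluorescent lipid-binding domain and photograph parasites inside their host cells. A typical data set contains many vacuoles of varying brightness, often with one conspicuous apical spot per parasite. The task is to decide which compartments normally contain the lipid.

Such images arise when a probe occupies lipid that the cell's own proteins also use. The picture therefore reflects both the lipid's location and the consequences of binding it. Strongly expressed P4M or FAPP1 can produce a cluster of vesicles that carry dense granule cargo but are only about three-fifths the normal granule diameter. Lipid sequestration is the likely, though unproven, cause. The cluster lies near the Golgi and permits normal growth, so neither position nor parasite health validates it.

Begin with a low-affinity probe such as GOLPH3, and group cells by total fluorescence. Co-stain for the cargo GRA3 and the trans-Golgi marker TgSORTLR. The decisive step is to compare GRA3 with its pattern in probe-free parasites, including a non-binding mutant as a further control. Record cargo as dispersed, clustered or absent for at least 50 vacuoles per condition in each of three replicates.

Accept only expression levels that preserve the probe-free pattern. These support Golgi and post-Golgi pools, although they do not establish which is larger.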